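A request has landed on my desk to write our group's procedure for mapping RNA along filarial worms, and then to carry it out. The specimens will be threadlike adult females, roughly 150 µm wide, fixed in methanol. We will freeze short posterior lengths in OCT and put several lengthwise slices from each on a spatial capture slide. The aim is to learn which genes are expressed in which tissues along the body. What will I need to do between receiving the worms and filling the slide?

The width is what stands out: 150 µm gives me fewer than 20 sections at 8 µm, and each must follow the worm for millimeters. I have almost no tissue to spend on adjusting the angle. Ordinarily I would line up the block face with the blade and take it that the specimen was parallel. I might get usable data like that, but I could also use up a piece collecting fragments.

So the central step in my procedure will be re-embedding the frozen piece onto flattened OCT on the cryostat chuck. For thin, methanol-fixed filarial worms, this makes multiple intact longitudinal sections easier to get. I am relying on bench know-how here, as opposed to yield counts, and I am content to make it standard. It probably works by bringing the worm into the blade's plane.

Does the additional handling cost me RNA quality? In these fixed worms the RNA integrity number stays about where it was. I would not assume that of unfixed tissue, so the methanol step stays in the procedure.

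When the worms arrive, I will give them three PBS washes and 5 minutes in 100% methanol at -20 °C. A quick hematoxylin stain will let me see them once embedded. I will cut pieces of about 5 mm, cover each with OCT in a mold, freeze it straight away and put it at -80 °C.

On cutting day I need a way to make the transfer. My first try, reasonable though unproven, will be to freeze OCT on the chuck and face it off with the blade. I will keep the head angle and chuck rotation exactly as they are, so that the bed stays parallel to the cut. Then I will trim the old OCT from around the piece, rest it on the bed, cover it and let it set.

I am writing the transfer in for every piece, followed by sectioning at 8 µm and laying the intact sections on the slide with no overlap of their OCT.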